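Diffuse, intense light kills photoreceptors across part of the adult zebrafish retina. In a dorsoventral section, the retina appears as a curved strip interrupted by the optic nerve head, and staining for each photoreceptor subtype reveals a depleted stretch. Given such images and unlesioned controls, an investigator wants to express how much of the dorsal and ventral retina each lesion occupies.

Measure position along the arc from the ventral margin, with total length L. A horizontal damage band crosses this arc from a to b, and equal halves meet at L/2. Each half's damage is therefore its overlap with that interval:

Ventral extent = max(0, min(b, L/2) − a).

Dorsal extent = max(0, b − max(a, L/2)).

Divide each by L/2, treating every subtype separately. The nerve lies ventral to L/2, so splitting there transfers all intervening damage to the dorsal total. For the narrow rod band, that can reverse the answer.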